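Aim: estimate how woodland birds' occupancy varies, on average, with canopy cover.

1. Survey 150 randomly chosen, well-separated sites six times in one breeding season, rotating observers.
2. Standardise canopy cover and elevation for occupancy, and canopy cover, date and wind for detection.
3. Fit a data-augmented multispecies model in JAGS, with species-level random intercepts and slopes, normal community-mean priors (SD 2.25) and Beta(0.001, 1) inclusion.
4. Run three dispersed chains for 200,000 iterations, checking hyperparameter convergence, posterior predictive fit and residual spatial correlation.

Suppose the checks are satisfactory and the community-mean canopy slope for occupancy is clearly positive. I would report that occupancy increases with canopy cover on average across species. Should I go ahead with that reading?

The first thing I wonder is whether canopy could produce a positive slope by changing how easily birds are recorded. Foliage affects both visibility and sound, but canopy is in the detection model with species-level slopes, and six visits give reasonable information for separating detection from occupancy. Any leftover tendency to miss birds under dense cover would more likely weaken a positive slope than create one. Date and wind are modelled, and rotation makes observer differences unlikely to track canopy.

Next I consider whether augmentation could manufacture the result. Species never detected draw their slopes from the community distribution, so they supply little directional evidence themselves. The Beta(0.001, 1) prior looks extreme, but it approximates a scale prior on richness and discourages an inflated count of unseen species. A tight augmentation ceiling would matter mainly for estimating richness, which is not your aim. Assuming the normal priors are centred on zero, they favour neither sign, and an SD of 2.25 is generous for standardised covariates.

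Could a few common canopy specialists carry the average? Their slopes will be the best estimated, but random slopes let other species disagree, and that disagreement widens the uncertainty around the mean. Your wording also allows some species to decline. Movement during the season could make occupancy closer to site use, though well-separated sites and a single breeding season limit that concern. Canopy might track stand age or understorey, but that would threaten a causal claim, and you are describing an association across randomly chosen sites.

I would go ahead with your reading as planned. I am fairly confident that the remaining risks are small, and that occupancy increases with canopy cover on average across species in the woodland sampled.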